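One alteration can disable several things that rely on the same machinery. That's the thread in today's reading. Where a fly transcript encodes two proteins, a mutation in one can lower the other too, perhaps through effects on the shared message. Putting back just the named gene gives living but feeble flies, a misleadingly low standard of health.

Then there's the protein tail that binds 14-3-3 once it carries a phosphate. Clipping its last residue seems to abolish binding in cells, yet a synthetic version with the phosphate attached binds only moderately worse. Clipping also impairs phosphorylation. Both cases hide a second loss inside the first.

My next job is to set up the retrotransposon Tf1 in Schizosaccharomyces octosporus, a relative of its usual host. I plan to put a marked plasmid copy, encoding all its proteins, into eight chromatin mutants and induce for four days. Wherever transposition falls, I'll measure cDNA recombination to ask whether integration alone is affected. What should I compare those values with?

An integrase frameshift would be my clipped tail, combining lost catalysis with lost protein. As a standard it would be my feeble fly, making mutants with earlier trouble look fine.

In the usual host, integrase supports recombination even when it can't integrate anything. Dead enzyme gives about 67% of wild type, so the frameshift's 45% is a third too low to indicate an integration-specific defect. I can only suspect that gap here. I'll run the frameshift beside three active-site substitutions, checking that these make normal protein and no insertions. If the protein helps in this species, they should outscore it. Their mean, in recombinants per viable cell, will be my baseline, with the cutoff a little lower.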